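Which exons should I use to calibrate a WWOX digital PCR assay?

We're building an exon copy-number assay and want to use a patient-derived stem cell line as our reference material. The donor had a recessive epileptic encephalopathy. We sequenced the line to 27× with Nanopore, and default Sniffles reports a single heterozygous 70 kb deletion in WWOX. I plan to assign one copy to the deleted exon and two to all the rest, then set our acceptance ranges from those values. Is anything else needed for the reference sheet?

Check those two-copy assignments by plotting binned depth from the alignments, covering WWOX and a few megabases in both directions. Until then, list the genotype as undetermined. Sniffles can find your 70 kb deletion and drop a larger one on the other homologue, and you would build that mistake into every assay run.

Choose bins broad enough that noise in normal regions is well below a one-copy change. Each segment's copy number is twice its depth divided by the diploid baseline, so ratios around 0.5, 1.5 and 2 mean one, three and four copies.

Calls go missing because Sniffles 2.2 screens events above 50 kb using central depth over flanking depth. Its deletion limit is about 0.66, uncomfortably near the 0.5 of a real heterozygote. Make a second call set with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare it with yours. A lost deletion can reappear, but these loose settings mean you must confirm extra calls in the coverage and junction reads.

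Large gains may never appear correctly, even after realigning with NGMLR. Assign those from depth or optical genome mapping, and reject calls that overshoot the coverage boundaries.

If a second variant turns up, phase it before labelling the line compound heterozygous. Exon dosage alone won't do that. Without linking reads, aim for optical maps exceeding 100× and a molecule N50 of 230 kb. Position your probes using sequenced breakpoints, because map estimates can be a few kilobases out.

Your proposed sheet stands only if the remaining exons show normal dosage and neither the relaxed run nor small-variant calling uncovers a credible second variant. When banking the line, also compare its optical map with the parental cells, since balanced rearrangements escape depth and SNP arrays.

None of this is broadly benchmarked, and there is no established size cutoff or error rate. Check your caller version against samples with known deletions and gains.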